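Around a day after infection with a fluorescent, cell-fusing virus, a culture can begin to go dark. Dying cells lose their glow, and those still attached are scored as uninfected unless someone looks for their clustered nuclei.

When the brain's immune cells develop without the actin regulator Arp2/3, some lose much of the surface protein used to collect them. The reason is unknown. In both cases, the usual identifier fails in the most altered cells.

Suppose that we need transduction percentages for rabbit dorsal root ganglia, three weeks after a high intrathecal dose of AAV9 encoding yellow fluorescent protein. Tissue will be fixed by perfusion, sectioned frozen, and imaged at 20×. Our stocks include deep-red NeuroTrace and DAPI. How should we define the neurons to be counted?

Defining them by NeuroTrace would make it our equivalent of the glow or the surface protein, risking a low percentage and unnoticed harm. Here, though, the reporter can help to recover missing cells. In mice given high-dose intrathecal AAV9-GFP, some intensely fluorescent neurons lack NeuroTrace, and satellite cell nodules replace others. The cause is uncertain, and rabbits need their own check.

1. Outline nucleated neurons on NeuroTrace, with treatment coded and the reporter hidden.
2. Search unsaturated reporter images for missed cells with neuronal shape, size and nucleus.
3. Apply one threshold from untransduced ganglia, and report percentages with and without these cells.
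4. Exclude clusters of small nuclei from the count, but record them, and score adjacent hematoxylin and eosin sections blind.
5. Rely on NeuroTrace alone only if missed cells are very rare and the tissue looks healthy.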